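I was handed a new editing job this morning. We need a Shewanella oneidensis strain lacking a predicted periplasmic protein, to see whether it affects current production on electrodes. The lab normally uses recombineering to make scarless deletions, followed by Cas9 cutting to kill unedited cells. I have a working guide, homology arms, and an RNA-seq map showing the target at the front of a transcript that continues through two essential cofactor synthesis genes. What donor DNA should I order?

I should order a second donor alongside the scarless one, using the same arms around a resistance cassette whose own promoter faces the essential genes. I know of no precedent at this locus, though I will check relatives.

My reason is that an intact reading frame cannot replace a lost internal promoter or stabilize a damaged transcript. Cas9 changes nothing about that. If it kills unedited cells and the edit starves the rest of cofactor, I will see only escapers and might wrongly call my target essential.

The cassette must have no trailing terminator, and both donors must spare the next ribosome-binding site and start codon. I will select the marked version on its antibiotic, verify that no intact target remains, and cure the editing plasmids. Then I will compare downstream transcripts with wild type.

If the scarless strain appears with normal expression, I will use it. Otherwise the cassette stays in permanently. Promoter rescue is only an inference from one locus elsewhere, and any change in current must reverse when I restore the target alone.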